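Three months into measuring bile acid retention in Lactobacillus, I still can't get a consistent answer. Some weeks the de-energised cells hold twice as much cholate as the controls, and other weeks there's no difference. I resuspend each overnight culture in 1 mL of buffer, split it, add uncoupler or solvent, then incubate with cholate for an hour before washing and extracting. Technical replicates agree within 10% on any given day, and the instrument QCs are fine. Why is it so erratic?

The likeliest cause is variation in your overnight cultures. Resuspending each in 1 mL leaves cell density, growth phase and acid carryover uncontrolled, and technical replicates share all three. Stationary lactobacilli without sugar may also be de-energised already, leaving the uncoupler nothing to do.

Harvest at a fixed mid-log OD, around 0.6, wash twice and resuspend to a fixed density, say OD 5, in 100 mM potassium phosphate at pH 7. Give both halves 20 mM glucose for ten minutes before adding cholate, and normalise to protein. Fixing density also keeps the uncoupler dose per cell constant.

The next suspect is pH drift. Cholate is a weak acid that gets trapped in cells more alkaline than their surroundings, so an uncoupler can reduce trapping while blocking export, and the effects can cancel. Measure the final pH in both tubes, and use fewer cells if it shifts by more than about 0.2. Sample at 5, 15 and 30 minutes too.

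Washing can also lose cholate, so keep it cold, brief and timed, or spin through silicone oil.

To check, run the old and standardised preparations side by side on three days. If both still vary, make fresh uncoupler and confirm depolarisation with a potential-sensitive dye. Your notebook may already show whether the good weeks had shorter overnights.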